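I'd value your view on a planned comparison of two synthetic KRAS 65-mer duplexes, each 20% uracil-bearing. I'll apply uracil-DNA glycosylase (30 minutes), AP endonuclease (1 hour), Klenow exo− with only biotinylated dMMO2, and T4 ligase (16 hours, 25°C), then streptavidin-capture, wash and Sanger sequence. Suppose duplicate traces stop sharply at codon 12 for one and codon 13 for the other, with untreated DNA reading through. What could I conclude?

The glycosylase supplies the specificity here: it removes uracil, the endonuclease opens that site, and Klenow has only biotinylated dMMO2 to put there. Streptavidin then retains the marked molecules, so the 80% that never had uracil should mostly wash away and won't bury the signal. With only natural nucleotides in the sequencing reaction, the polymerase stalls at the marker.

What I'd ask is whether a stop could arise for some unrelated reason, such as a difficult stretch of sequence. Untreated DNA reads through, though, and two nearly identical duplexes stop reproducibly at different codons, which a general property of the KRAS sequence wouldn't explain. Incomplete ligation could also end a read, but the remaining nick would lie at the excision site and point to the same place. Because capture enriches the marked strands, the strength of the stop says little about their starting abundance.

You could conclude that the uracil lies in codon 12 in the first duplex and codon 13 in the second, and that your method locates it when only a fifth of the molecules carry it.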